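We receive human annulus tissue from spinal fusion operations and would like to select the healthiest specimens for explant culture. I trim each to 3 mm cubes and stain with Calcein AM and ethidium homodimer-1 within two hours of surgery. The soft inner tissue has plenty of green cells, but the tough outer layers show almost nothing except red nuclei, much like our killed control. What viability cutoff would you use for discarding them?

Don't discard them yet. Even in tiny cubes, calcein can miss living outer annulus cells while ethidium stains dead ones, making healthy tissue appear nearly dead. Your killed control cannot detect that.

Treat test cubes with 1 mg/mL Collagenase P for 1 hour at 37°C, then stain beside undigested cubes. Include a fresh, healthy live control for each region, expecting above roughly 85% viability. Bovine discs can check your technique, but the supporting evidence is limited and bovine, so validate with fresh and killed human tissue before choosing any cutoff.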